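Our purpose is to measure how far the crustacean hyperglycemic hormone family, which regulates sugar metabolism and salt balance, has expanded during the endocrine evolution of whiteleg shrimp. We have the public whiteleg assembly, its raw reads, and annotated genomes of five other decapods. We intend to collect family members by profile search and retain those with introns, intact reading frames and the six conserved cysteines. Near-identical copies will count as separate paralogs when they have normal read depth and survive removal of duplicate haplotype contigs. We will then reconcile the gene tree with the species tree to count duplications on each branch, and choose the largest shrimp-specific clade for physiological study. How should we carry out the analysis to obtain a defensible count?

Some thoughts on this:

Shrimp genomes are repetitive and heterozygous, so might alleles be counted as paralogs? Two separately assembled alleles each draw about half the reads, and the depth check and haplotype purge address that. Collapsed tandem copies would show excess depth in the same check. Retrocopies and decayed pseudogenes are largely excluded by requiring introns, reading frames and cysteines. Those tests establish real, intact copies, but do they establish endocrine genes of the shrimp? Near identity in a repetitive genome could reflect recent duplication, gene conversion, or carriage by something that multiplies itself. Copying through DNA preserves introns, so I need the neighbouring sequence to distinguish these histories.

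Thus far I have only a suspicion. Limited experimental evidence, rather than inference, supplies the rest: large integrated nimaviruses can bear hormone-like genes that get annotated once per insertion. How often this distorts counts is poorly known, but your largest clade could be a record of viral spread.

I would search all six genomes by one procedure, then compare the regions around similar copies, allowing for hundreds of kilobases. Reconstruct any repeated unit, look for viral polymerase and structural genes, and see whether its copy number matches the clade. Report copies within it separately, and use only host loci for reconciliation and physiology. Leave short contigs unresolved, and give ranges where branches are weak. That count should be defensible, and may be considerably smaller.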